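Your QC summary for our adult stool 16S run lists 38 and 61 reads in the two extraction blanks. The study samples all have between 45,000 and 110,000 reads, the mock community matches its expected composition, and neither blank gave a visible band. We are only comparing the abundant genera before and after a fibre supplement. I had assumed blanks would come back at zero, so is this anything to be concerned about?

No, those are clean blanks, and you can go ahead with the analysis. Blanks rarely come back at zero, because a few reads get assigned to the wrong barcode and reagents carry traces of bacterial DNA. Your larger blank has about 0.14% of the reads in your smallest sample, and the absent bands and accurate mock community both support a good run.

Background at this level matters mainly for samples with very little bacterial DNA, or for claims about very rare taxa. Adult stool has so much that it won't affect a comparison of abundant genera.

Leave the blanks out of the comparison and apply your usual abundance filter. Don't subtract their reads or remove the genera found in them, since those are often real gut organisms spilling over from your samples. Report both counts and the mock result in your methods, and deposit the controls with the study data.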